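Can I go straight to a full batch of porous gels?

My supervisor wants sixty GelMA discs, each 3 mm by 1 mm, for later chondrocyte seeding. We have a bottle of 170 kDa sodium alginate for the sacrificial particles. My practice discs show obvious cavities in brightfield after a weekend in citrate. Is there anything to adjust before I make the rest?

Yes, shorten your alginate first. Those cavities may still contain it, invisible in brightfield, because citrate undoes the crosslinks without ensuring that long chains escape GelMA.

Keep a covered 20 mg/mL solution stirring at 80 °C for three days to reach roughly 16 kDa. Dialyze (3.5 kDa cutoff), lyophilize and remake the particles. Two days in 55 mM citrate/PBS at 37 °C should then clear discs your size. Others have had mixed success, though, so before scaling up, use fluorescent alginate to check that the centers empty, with untreated alginate as your control.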